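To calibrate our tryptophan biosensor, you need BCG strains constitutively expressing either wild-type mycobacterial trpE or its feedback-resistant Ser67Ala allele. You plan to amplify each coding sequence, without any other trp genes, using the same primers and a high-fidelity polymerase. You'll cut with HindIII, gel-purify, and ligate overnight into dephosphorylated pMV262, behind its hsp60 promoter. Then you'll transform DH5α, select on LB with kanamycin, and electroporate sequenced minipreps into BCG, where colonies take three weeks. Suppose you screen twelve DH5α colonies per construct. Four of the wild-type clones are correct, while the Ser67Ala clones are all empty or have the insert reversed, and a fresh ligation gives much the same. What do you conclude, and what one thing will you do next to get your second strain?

The two inserts share primers, ends and vector, and the wild type clones readily, so the general procedure works. A serine-to-alanine change could conceivably create a HindIII site, but full-length reversed inserts would exclude that. Those reversed clones also show that the mutant fragment survives purification and ligates. Ligase cannot tell the two orientations apart, so forward molecules were almost certainly in the tube.

They should enter DH5α equally well, too. If a third of colonies ought to be correct, missing them in about twenty-four picks is far beyond ordinary bad luck. The loss most likely comes after uptake, as the cells try to grow.

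The hsp60 promoter can work in E. coli, so a forward insert should make TrpE. Even without its partner subunit, that enzyme can use ammonia to convert chorismate to anthranilate. Tryptophan from LB would restrain the wild type but not Ser67Ala. The mutant could therefore accumulate anthranilate and drain chorismate needed for quinones and folate, which the aromatic amino acids in LB would not replace. I cannot tell which effect matters, so supplementing the plates would be a gamble. Screening more colonies would risk selecting broken alleles.

The plasmid does not actually need to pass through E. coli, because it has a mycobacterial origin. Sending the ligation straight into BCG would stake three weeks on an inefficient transformation. M. smegmatis mc²155 takes up DNA much more readily, forms colonies in three or four days, and is metabolically closer to the final host. Its plasmid yields are modest but should suffice for electroporation.

I conclude that the expressed mutant is probably being selected against in DH5α. I will electroporate the desalted ligation into M. smegmatis and use that as my cloning host, sequencing the promoter and whole insert of a forward clone before moving it into BCG. I am quite sure about the counterselection, and moderately sure that mycobacteria will tolerate the allele.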